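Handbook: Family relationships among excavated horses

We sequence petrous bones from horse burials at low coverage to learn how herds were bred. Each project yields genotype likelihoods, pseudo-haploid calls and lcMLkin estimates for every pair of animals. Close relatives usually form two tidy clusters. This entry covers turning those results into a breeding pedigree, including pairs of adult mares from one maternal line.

1. Check every first-degree pair before assigning generations. lcMLkin can overestimate k0, the fraction of the genome sharing no allele by descent, enough to put a dam and daughter among full sisters despite good coverage. How often is unknown.
2. Calculate mismatches divided by overlapping SNPs in 1 Mb windows along each autosome. Unrelated horses from the site supply the baseline, b.
3. Widen windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well below 0.25b, because that is the gap between sharing levels.
4. Read the profile, since both relationships average 0.75b. Parent and offspring stay there, while siblings show long stretches at b, 0.75b and 0.5b. Secure pairs at similar coverage show what noise looks like.
5. Count and sum shared segments if you have imputation and segment calling validated for horses, since human thresholds may not transfer. Parent and offspring share nearly everything, and siblings about three quarters in more pieces.
6. Prefer two agreeing checks to k0. With conflicting or insufficient evidence, record "first degree, type unresolved".
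7. Inspect runs of homozygosity, because close breeding changes these expectations.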